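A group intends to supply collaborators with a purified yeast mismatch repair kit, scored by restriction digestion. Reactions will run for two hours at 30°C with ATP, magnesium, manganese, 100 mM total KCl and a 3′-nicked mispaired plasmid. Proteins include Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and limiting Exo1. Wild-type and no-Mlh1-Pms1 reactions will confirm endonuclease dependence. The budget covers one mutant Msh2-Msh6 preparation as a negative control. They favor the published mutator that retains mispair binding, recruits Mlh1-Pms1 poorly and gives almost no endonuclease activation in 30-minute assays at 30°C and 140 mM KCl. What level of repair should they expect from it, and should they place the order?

Almost no activation was seen after 30 minutes at 140 mM KCl, whereas the kit runs four times as long at 100 mM. The temperature matches, so I can dismiss a temperature-sensitive defect as a source of disagreement. Salt and time are harder to dismiss, because this mutant still binds mispairs and recruits Mlh1-Pms1 poorly, which leaves some activity to work with. Lower salt generally strengthens protein-DNA contacts and could rescue weak recruitment. Manganese also supports nicking by Mlh1-Pms1 with RFC and PCNA, and at lower salt that nicking depends less on Msh2-Msh6.

The readout differs as well. Restriction digestion scores accumulated repair, and a single suitably placed incision may be enough to let Exo1 and polymerase δ finish a plasmid. Wild type could plateau early while a slow mutant spends the rest of the two hours catching up. Limiting Exo1 does not protect against this, since if excision is the slow step, a large difference in incision rate may barely affect the product. The mutant may also still stimulate Exo1 once a nick exists.

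Could the planned controls settle it? With a 3′ nick, omitting Mlh1-Pms1 should reveal any repair that bypasses the endonuclease, so that concern is covered. But the mutant reaction contains functional Mlh1-Pms1, and dependence on that enzyme says nothing about how little recruitment is sufficient. The mutator phenotype is no guarantee either, because repair in cells must occur within a short window after replication, a deadline the tube lacks.

I would expect substantial repair, plausibly approaching wild type, although these facts do not support a percentage. That makes it a poor negative control for collaborators, and they should not place this order. I would first run the kit without Msh2-Msh6, which needs no new protein. If repair falls to background, they should spend the preparation on a mutant that cannot bind mispairs. If it stays high, no Msh2-Msh6 mutant is likely to give a clean negative, and they should raise the salt until dependence appears before buying one.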